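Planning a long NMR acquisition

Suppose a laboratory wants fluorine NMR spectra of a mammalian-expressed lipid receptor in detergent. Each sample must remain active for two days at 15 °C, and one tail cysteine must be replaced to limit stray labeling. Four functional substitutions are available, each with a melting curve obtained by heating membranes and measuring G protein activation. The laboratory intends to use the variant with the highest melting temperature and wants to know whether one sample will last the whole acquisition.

Sample lifetime depends on the construct, and these curves cannot settle that choice. Removing a palmitoylated cysteine can leave membrane stability untouched while greatly shortening the receptor's life in detergent. Conversely, a substitution that destabilizes the receptor in membranes may cost almost nothing after purification. A schedule built around the membrane winner can therefore yield spectra largely of inactive protein. Plan in the following order.

First, and most importantly, purify wild type and all four variants at small scale into the NMR detergent, with equal ligand and cholesteryl hemisuccinate concentrations. Little material is required, since a G protein activation reaction uses about 20 ng of receptor.

Second, rank the purified proteins. Incubate them at about 40–42 °C, changing the temperature if necessary to make wild type decay measurably. Collect aliquots on ice and calculate A(t)/A(0), the background-subtracted activity at time t divided by its starting value. Compare them also on a ramp of 1 °C per minute. Follow this ranking wherever it conflicts with the membrane curves.

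Third, identify the acylated cysteine directly, because sequence position and membrane destabilization are unreliable guides. Analyze tryptic or chymotryptic digests of wild type and variants by tandem mass spectrometry, looking for cysteine carrying an extra 238.23 Da. Leave out reduction and alkylation to preserve the thioester. The modification is easily lost, so a negative result is inconclusive. Retain a mapped site and substitute elsewhere.

Fourth, retain N-terminal glycosylation, whose loss can add to the damage. Measure its contribution with PNGase F and mock treatments of both wild type and the acylation mutant.

Finally, hold the selected, labeled construct at 15 °C for two days and assay it at intervals. If activity falls below what the experiment can tolerate, divide the acquisition among fresh samples.

Support for ranking reversals comes from a single receptor and detergent system, and their frequency is unknown. The purified comparison shows whether one has occurred in the case at hand.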